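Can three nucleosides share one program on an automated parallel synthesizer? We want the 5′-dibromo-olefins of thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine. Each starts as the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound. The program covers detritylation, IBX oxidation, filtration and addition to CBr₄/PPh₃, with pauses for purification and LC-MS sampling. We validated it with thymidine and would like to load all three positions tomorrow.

They can share it once the two uridines have been benzoylated at N3. Your validation tested the equipment on a substrate that needs no base protection. The other two can yield almost nothing but a polar dead-end product, possibly through reaction of their uracil with the newly formed aldehyde. That mechanism is unconfirmed, but programming longer or hotter holds is unlikely to help.

Prepare those two at the bench while their trityl groups still shield the 5′-oxygen. Each needs benzoyl chloride (1.5 equivalents) plus diisopropylethylamine (1.8 equivalents) in pyridine, stirred for 3–4 hours without heating. Work them up before loading. Thymidine can go in as it is.

At the pause after detritylation, use NMR to make sure both uridines lack the imide NH. Raise their expected product masses by 104 in the LC-MS method, and look for the 1:2:1 dibromide pattern.

A reasonable expectation is about 50% from each protected alcohol to its olefin. Your hardware may change that, so keep the first run small and weigh the purified products.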